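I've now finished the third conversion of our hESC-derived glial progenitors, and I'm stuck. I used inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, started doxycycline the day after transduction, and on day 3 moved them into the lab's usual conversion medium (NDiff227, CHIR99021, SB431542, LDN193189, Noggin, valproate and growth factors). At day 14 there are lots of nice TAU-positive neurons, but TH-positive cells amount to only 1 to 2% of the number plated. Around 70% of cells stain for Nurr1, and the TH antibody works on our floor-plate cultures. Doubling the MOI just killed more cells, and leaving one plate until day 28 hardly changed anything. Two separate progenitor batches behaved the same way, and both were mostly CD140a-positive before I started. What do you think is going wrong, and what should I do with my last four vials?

My best bet is the medium. NDiff227 with that cocktail is a fibroblast recipe, and in glial progenitors it gives neurons but few that express TH. Keep glial medium until day 3, then switch to Neurobasal with B27 and omit CHIR99021, SB431542, LDN193189, Noggin and valproate. Both the base and the additives matter, especially CHIR99021, even briefly. The gain can be around tenfold, but check it in your line. Next I would add Foxa2, which cooperates with Nurr1 to activate TH. Poor co-delivery comes third, as 70% Nurr1 says little about Lmx1a.

Before thawing, co-stain spare fixed wells for Lmx1a, Nurr1 and TH, and count TH as a fraction of TAU-positive cells. If that fraction is respectable, your problem is mainly survival or overall conversion. If few neurons carry both factors, retitre the weak virus or use a polycistronic vector.

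Then use one vial to compare both bases, each with the full cocktail, without CHIR99021 and with no cocktail. Run triplicate small wells at your original total viral load. Keep doxycycline at 2 µg/ml throughout, and give every well your growth factors, including GDNF, plus 0.5 mM dibutyryl cAMP and 200 µM ascorbate. Score TH at day 14, since TAU can look equally good in every condition. Check VMAT2 at day 21, since cAMP can raise TH alone. Stain for Ki67 and GFAP too, as more unconverted glia keep dividing in the simpler medium.

Confirm the winner in the other batch with vial two, and save two for the real experiment. If nothing helps, spend vial two on adding Foxa2, with or without Lmx1b and Otx2, or on SHH and FGF8, instead.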